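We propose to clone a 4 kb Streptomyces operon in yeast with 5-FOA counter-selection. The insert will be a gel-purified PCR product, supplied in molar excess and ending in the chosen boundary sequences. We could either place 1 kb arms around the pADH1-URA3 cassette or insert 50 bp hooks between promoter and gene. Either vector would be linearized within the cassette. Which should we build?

Reviewer's comment: The second option confines homology to the little room that selection allows. That can defeat capture from a genomic digest, probably because short matches recombine too poorly to retrieve a scarce fragment. For such work, long arms outside the cassette lift the limit while keeping counter-selection.

Your experiment has no scarce fragment to retrieve. The insert is pure and abundant, with the matching sequences at its very ends. This is ordinary yeast gap repair, for which 50 bp is ample. Build the short-hook vector, cut between the hooks, select on 5-FOA, and sequence the insert as you would any cloned PCR product.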